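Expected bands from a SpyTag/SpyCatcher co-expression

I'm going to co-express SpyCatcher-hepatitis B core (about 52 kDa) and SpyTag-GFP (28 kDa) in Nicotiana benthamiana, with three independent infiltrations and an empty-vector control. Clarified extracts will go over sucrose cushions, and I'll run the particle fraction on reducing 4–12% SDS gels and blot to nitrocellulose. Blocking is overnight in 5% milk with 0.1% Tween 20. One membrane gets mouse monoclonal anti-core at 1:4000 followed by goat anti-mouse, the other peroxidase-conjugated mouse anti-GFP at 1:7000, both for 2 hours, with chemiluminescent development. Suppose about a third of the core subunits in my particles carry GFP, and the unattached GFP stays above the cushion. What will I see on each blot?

The SpyTag–SpyCatcher isopeptide bond survives SDS, heating and reduction, so your particles will come apart into unmodified 52 kDa subunits and conjugates of about 80 kDa.

I would consider whether a leaf protein could imitate either band, particularly the Rubisco large subunit at roughly 53 to 55 kDa. It would have to reach the particle fraction and bind enough antibody to rival a concentrated recombinant protein, which is unlikely with monoclonal anti-core and milk blocking. Your empty-vector sample shares the infiltration and cushion steps, so it should reveal such background. A host protein appearing only with your constructs and reacting with both antibodies at 80 kDa is very improbable.

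The comparison between band intensities is less exact. The larger conjugate may transfer somewhat differently, and attached GFP could partly obstruct the core epitope, although denaturation should remove most of that obstruction. These effects could shift the ratio, but are unlikely to hide a third of the subunits. Brightness also cannot be compared between membranes, because the antibodies differ and only one has amplification from a secondary.

On the anti-core blot, expect two main bands, one at about 52 kDa and one at about 80 kDa, with the lower roughly twice as intense in an unsaturated exposure, assuming your goat secondary is peroxidase-conjugated. On the anti-GFP blot, expect one main band at the same 80 kDa position, with nothing at 52 kDa and essentially nothing at 28 kDa, since the free GFP stayed above the cushion. The empty-vector lanes should be essentially blank. Faint higher bands from incompletely dissociated core, or minor breakdown products, would not change the reading that the shared 80 kDa band is your covalent conjugate.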